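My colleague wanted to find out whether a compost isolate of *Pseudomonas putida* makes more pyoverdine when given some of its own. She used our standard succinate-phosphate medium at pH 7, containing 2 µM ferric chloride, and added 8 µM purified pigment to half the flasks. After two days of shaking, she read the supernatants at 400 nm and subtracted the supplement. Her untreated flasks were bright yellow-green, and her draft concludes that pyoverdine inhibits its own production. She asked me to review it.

The subtraction is right, but this control cannot support the conclusion. Ferric chloride supplies iron poorly in neutral phosphate, so the untreated cells were already producing heavily. Added pyoverdine delivers iron, and the resulting relief can outweigh any stimulation.

I recommend repeating the experiment with ferrous sulfate. Although Fe(II) oxidizes in air, a fresh 2 µM addition can keep production repressed through two shaken days without a chelator.

Prepare iron-free medium in acid-washed flasks and add 0, 1 or 8 µM pyoverdine first, so it can capture iron before precipitation. Dissolve 27.8 mg FeSO₄·7H₂O in 100 mL water, filter at 0.2 µm, and immediately add 2 mL per liter. Inoculate lightly, keeping a ferric set alongside. After two days, calculate net micromolar production as A₄₀₀/0.019 minus the dose, using a 1 cm path.

Evidence for this baseline comes from one strain and medium. Confirm that the untreated ferrous culture grows with almost no pigment, and otherwise find the lowest iron concentration that represses it. Against that control, the apparent inhibition may become stimulation.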